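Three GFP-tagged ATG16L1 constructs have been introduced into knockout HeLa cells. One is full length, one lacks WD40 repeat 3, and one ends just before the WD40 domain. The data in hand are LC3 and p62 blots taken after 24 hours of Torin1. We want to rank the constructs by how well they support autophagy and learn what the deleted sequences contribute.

Begin with what makes a band. ATG16L1 binds ATG5, is recruited through FIP200 and WIPI2, and promotes LC3-II production. Lysosomes then remove LC3-II, so:

LC3-II present = starting amount + amount made − amount degraded.

Bafilomycin blocks the last term. For paired, loading-normalized samples, it follows that:

Flux = LC3-II with bafilomycin − LC3-II without bafilomycin.

If nothing is made, bafilomycin has nothing to preserve.

Production does not scale with the amount of sequence retained. The seven repeats form one closed propeller, and an incomplete one can prevent FIP200 binding at an intact site elsewhere. We therefore expect almost no production without repeat 3, and slower production without the whole domain. Since any repeat deletion should fail, failure reveals nothing specific about repeat 3.

Production also depends on dose. We need stable, expression-matched lines, a knockout baseline, and a full-length rescue that behaves like parental cells.

Next, a slow line can catch up, so a 24-hour blot may hide a delay of several hours. We therefore sample at 0, 1, 3, 6, 12 and 24 hours. Early points separate normal from slow, and late points separate slow from inactive.

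Stimulated flux does not determine resting turnover, which whole-domain removal can also suppress. We label with azidohomoalanine for 18 hours, chase for two, and measure again 12 hours later:

Fraction retained = final label ÷ label at the end of the two-hour chase.

Higher retention means less degradation. We compare untreated lines directly, since dividing each by its own untreated value makes every baseline equal one.

Last, we co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. Weaker FIP200 or WIPI2 binding with preserved ATG5 binding points to faulty recruitment.

These expectations rest on narrow evidence, and laboratories disagree about whole-domain removal, so verify the ranking in your own cells.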